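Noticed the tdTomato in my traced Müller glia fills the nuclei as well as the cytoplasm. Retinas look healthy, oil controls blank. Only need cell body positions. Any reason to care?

No, that's normal. The tdTomato in standard reporters such as Ai9 and Ai14 has no targeting signal and gets into the nucleus, so it fills the whole cell. With healthy retinas and blank oil controls, you can carry on.

It actually helps you, since a filled nucleus gives you a clear center for each cell body. When you map them:

- Mark the center of the DAPI nucleus within each red soma, using a short z-stack so you don't mistake a thick process for a cell or count one twice.
- Set the exposure so the somata aren't saturated, which keeps neighbors from merging.
- Record depth as a fraction of inner nuclear layer or retinal thickness, so that oblique cuts and regional differences don't skew positions.

Expect most of the cell bodies in a band around the middle of the inner nuclear layer. If labeling is too dense to separate them, or you want to confirm that a displaced cell is still glial, a Sox9 stain gives crisp Müller nuclei that are easy to segment.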